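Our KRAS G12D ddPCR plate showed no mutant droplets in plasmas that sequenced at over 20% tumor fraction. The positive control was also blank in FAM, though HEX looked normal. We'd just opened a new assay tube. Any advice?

The new assay tube is my best bet. A blank positive control points to the assay, and normal HEX shows that droplet generation and PCR worked. Treat the plate as failed and don't call those plasmas negative.

In order of likelihood:

- The tube is wrong or faulty. Check that it's G12D and not another KRAS variant, and check the concentration and lot. If mutant and wild-type assays come separately, confirm that the FAM one went in.
- The FAM signal is there but miscalled. Look at the 2D plot for a low cluster under the threshold, check the channel assignments and gate by hand.
- The annealing temperature is wrong. Compare the program with your last good run (55 °C is usual for Bio-Rad mutation assays), and run a gradient if separation is poor.

The quickest test is to run the old tube or another lot beside the new one, each with the positive control, wild-type DNA and water. Use no plasma yet. If only the new tube fails, send the supplier both plots and ask for a replacement. If both fail, try fresh control DNA and run any working FAM assay to check the reader.

Before repeating the plasmas, confirm that those patients actually carry G12D, since a high tumor fraction alone doesn't establish that. Thaw, vortex and spin the replacement assay, then aliquot it and keep it dark.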